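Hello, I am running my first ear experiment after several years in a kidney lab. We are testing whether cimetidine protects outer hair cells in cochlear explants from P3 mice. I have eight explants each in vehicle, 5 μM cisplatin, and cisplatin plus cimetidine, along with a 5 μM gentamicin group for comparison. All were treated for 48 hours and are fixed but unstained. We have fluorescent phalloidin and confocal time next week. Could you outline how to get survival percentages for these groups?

The customary method is to count phalloidin-stained bundles as one cell each, but that overestimates survival after cisplatin. The drug can decapitate hair cells, leaving convincing bundles with no bodies attached. Expect very roughly one cell in fifteen to be affected, against one in fifty with gentamicin. Bundles would do for your gentamicin condition on its own, but groups that you compare need a common scoring rule.

1. Obtain an antibody to myosin VIIa and use it with phalloidin on every explant. This is the essential addition, because it makes the hair cell bodies visible.

2. Choose two segments of 220 μm, each a fifth of the way in from one end. Give them separate results, as cisplatin can injure a mid-apical area that gentamicin leaves alone.

3. Set each stack to begin above the stereocilia and finish beneath the bodies. Read the individual sections, since merging them can make a detached bundle seem to sit on a nearby cell.

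4. With treatment concealed, record A for bundles that have their own body, B for bundles that have none, and C for bodies missing a bundle. A bundle with only a cuticular plate belongs in B. Your intact survivors are A. Present C separately, because those cells may still be alive.

5. Compute survival as 100 × mean A in the treatment group / mean A in vehicle. Judge cimetidine by whether it raises this value above cisplatin alone.

6. Find d = B / (A + B) in each group. The factor (1 − treated d) / (1 − vehicle d) converts bundle-based survival to intact survival and tells you how large the bias was.

Please don't use my rough rates as corrections. They rest on little evidence, and step 6 gives you your own. If you cannot get the antibody, call the outcome bundles remaining relative to vehicle, acknowledge that it may run somewhat above survival after cisplatin, and be cautious about a small benefit or an apparently complete rescue.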